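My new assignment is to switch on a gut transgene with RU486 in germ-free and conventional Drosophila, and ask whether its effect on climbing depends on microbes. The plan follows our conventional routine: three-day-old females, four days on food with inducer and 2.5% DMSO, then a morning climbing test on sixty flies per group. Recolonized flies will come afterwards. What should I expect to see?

The routine's reputation for gentleness comes entirely from animals in their normal state, and half of mine will be in a simplified one. Susceptibility is often greater under artificial conditions, perhaps because some unnoticed protection is missing. I am loosely reminded of targocil, which stops Staphylococcus aureus growing in broth, yet at much higher doses can fail to halt wall polymer accumulation in serum, for reasons unknown.

My simplified system is the germ-free fly, and the supposedly mild exposure is the inducer's solvent. I should expect that group to risk coming up short. Its survivors might be sick, or unusually hardy, and I could mistake either for an interaction between transgene and microbes. The effect on climbing is only my suspicion.

What is established, though unexplained, is that 2.5% DMSO can be lethal to germ-free adults when conventional flies are fine. Solvent-free vials wouldn't replace the lost animals. I'll make the RU486 stock at 400×, check that it dissolves, and use 0.25% DMSO everywhere. Before inducing anything, I'll compare survival and climbing on vehicle and solvent-free food for four days in each microbial condition, and do so afresh for the recolonized flies. Any gap means lowering the solvent again.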